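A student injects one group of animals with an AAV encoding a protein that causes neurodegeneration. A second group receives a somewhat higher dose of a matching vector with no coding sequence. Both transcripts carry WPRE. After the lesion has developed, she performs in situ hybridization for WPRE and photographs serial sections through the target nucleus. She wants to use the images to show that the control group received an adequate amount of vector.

In situ signal arises from RNA that has been transcribed and has survived, so it reflects both vector delivery and the cell's handling of the transcript.

**1. Which group should she expect to stain more strongly?**

She should expect the coding group to be darker, despite its lower dose and neuron loss. Its RNA fills cells, while RNA without an open reading frame tends to appear as dots. Nuclear retention or rapid decay is the likely cause. Evidence is sparse and supports no particular ratio, so she should examine counterstained cells at high power.

**2. What would go wrong if she matched the groups by density?**

Well-transduced controls would seem underdosed. Giving them more vector to compensate could cause gliosis and compromise her baseline.

**3. What should she measure instead?**

She should choose a threshold that detects single dots above uninjected background, then trace the region containing labeled cells. Coverage equals the traced area within the target divided by the whole target area. Quantifying delivery requires vector DNA measurements from additional animals sampled before neurons die.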